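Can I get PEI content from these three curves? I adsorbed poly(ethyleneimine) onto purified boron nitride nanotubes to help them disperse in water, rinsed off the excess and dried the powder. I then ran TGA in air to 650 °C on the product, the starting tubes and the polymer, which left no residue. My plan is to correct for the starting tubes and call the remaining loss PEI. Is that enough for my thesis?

Your tubes are boron nitride, which resists oxidation well beyond the temperature needed to remove PEI, so yes. The trouble comes with oxidized carbon nanotubes, where a polyamine layer seems to make the tubes burn early. Their carbon then gets counted as coating, and nitrogen analysis is needed instead. You have no carbon framework to lose, so go ahead. With r as the fraction of dry mass remaining at 650 °C, your PEI percentage is 100 × (1 − r_product/r_starting tubes).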